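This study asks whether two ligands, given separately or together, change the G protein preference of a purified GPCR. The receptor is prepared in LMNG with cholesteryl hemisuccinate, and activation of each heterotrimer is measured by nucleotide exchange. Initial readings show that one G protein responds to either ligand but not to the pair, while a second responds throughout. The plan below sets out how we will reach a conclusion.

The primary analysis will test whether the missing response is also missing in lipid. A micelle can suppress one coupling in one liganded state and leave the others intact, so further replication in detergent cannot establish that the ligands are responsible.

Each preparation will be divided between detergent and 12% bicelles made from DMPC and CHAPSO at 2.8:1. Both portions will be tested with each G protein under four conditions: no ligand, either ligand alone, and the pair. Ligands will be saturating, and the temperature will be well below that which halves radioligand binding in 30 minutes. Within each environment, responses will be compared with the unliganded control by Dunnett's test. Cell assays will include the pair and the full-length receptor.

Should lipid restore activation, we will conclude that the loss depends on the receptor's surroundings. Should the loss persist in both lipid and cells, we will report support for ligand-directed selectivity. Any interim report will name the detergent and flag the untested role of the bilayer. How often detergent has this effect is unknown, so we assume neither outcome.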